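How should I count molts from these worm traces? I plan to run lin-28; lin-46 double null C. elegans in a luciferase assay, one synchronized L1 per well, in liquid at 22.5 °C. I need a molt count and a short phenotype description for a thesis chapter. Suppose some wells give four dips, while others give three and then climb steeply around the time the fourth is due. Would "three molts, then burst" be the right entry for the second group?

Best answer: Enter those as suspected defective fourth molts, and look at their heads before writing "burst." In liquid, roughly half of these double mutants give a rise in place of the fourth dip, and those animals have trouble shedding the pharyngeal cuticle. The rise likely marks an attempted molt, which a dip count misses. Vulval bursting also raises the signal, so the trace alone could have you blaming the wrong tissue.

Stop the run after the rise. With your strain and temperature, 52 hours after loading the L1s works. Recover the animals from their wells, keeping each matched to its trace, and include four-dip double mutants from that plate for comparison. Don't substitute agar-grown worms, since the defect appears specific to liquid, although the evidence for that is thin.

Under differential interference contrast, check each head for old cuticle attached at the mouth or a partly torn-out pharynx, and each vulva for rupture. Where you confirm failed shedding, report three completed molts and a defective fourth, along with your culture conditions.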